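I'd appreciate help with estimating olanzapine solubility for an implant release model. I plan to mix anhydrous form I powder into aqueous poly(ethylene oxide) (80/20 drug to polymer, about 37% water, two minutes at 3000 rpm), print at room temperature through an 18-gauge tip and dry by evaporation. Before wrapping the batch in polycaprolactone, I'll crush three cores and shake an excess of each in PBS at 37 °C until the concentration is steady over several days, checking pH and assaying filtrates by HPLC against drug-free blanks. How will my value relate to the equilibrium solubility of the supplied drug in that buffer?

Let's start with what sets the plateau: it is the solid sitting in the flask at the end. We put in anhydrous form I, mix it wet and dry it, so we could make some hydrate or a little amorphous material along the way. Very little drug dissolves in that much water, and there is no melting, so extensive amorphisation is unlikely. Partial hydration is quite plausible.

Now we draw a second flask containing the supplied powder. Over days in PBS at 37 °C, form I also tends to convert to a dihydrate. Any amorphous material in our cores should crystallise too, with plenty of seeds around. Both flasks therefore head towards hydrated crystals. For processing to change our answer, it would have to trap a distinctly more soluble form through days of shaking. Olanzapine does have several hydrates, but a large, lasting difference is unlikely under these conditions.

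Next we ask what else the cores bring. We add one part polymer for every four parts drug, so 5 mg/mL of crushed core gives only 1 mg/mL of poly(ethylene oxide), or 0.1%. It forms no micelles, and we would expect to need percent levels for much solubilisation. A sensible excess keeps that effect small. Olanzapine is also a weak base, so a pH rise would lower its solubility, but the dissolved amount should be small relative to the buffer, and we are checking pH.

So we should get essentially the same equilibrium solubility as the supplied drug would give in that buffer, within ordinary experimental error. We can use it in the model as the solubility at 37 °C and the measured pH, most likely governed by the dihydrate. Processing might alter the early dissolution rate or a temporary overshoot, but the sustained plateau should be unaffected.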